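A yeast geneticist would naturally assume that a control carrying the same mutation is a fair one. To map a protein on DNA, she fuses it to a cutting enzyme and divides its signal by that of the free enzyme. But the mutation can make the free enzyme more abundant, and unchanged binding then looks lost. Any ratio can mislead this way when the intervention reaches its bottom half.

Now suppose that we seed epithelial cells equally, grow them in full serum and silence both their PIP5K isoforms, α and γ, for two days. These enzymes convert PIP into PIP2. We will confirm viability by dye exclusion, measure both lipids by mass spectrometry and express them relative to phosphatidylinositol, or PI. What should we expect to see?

You want to say less PIP2 and more PIP. But our reference spends two days in the perturbed cells, so its changes will enter both results. PI is our free enzyme. The analogy can't tell us which way it moves. That takes measurement, and the evidence, limited to one line, is that PI can fall while cells stay viable.

Imagine PI and PIP2 each dropping by a fifth, with PIP unchanged. PIP2/PI is beautifully flat, and PIP/PI rises by a quarter. You would announce substrate accumulation and compensation, and be wrong twice.

So establish that PI is stable before you interpret either ratio. Divide it by its internal standard alone, and count cells. If it moves, report each lipid against its standard and an independent measure of input. That may be too noisy to reveal a 20% loss. Then say "undetermined", switch to a 30-minute inhibitor dose series, and check PI there too.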